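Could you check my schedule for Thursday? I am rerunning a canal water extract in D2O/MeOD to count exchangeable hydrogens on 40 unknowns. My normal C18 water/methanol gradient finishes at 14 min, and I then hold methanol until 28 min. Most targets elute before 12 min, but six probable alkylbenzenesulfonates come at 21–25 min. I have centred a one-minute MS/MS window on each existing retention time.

Open those six windows at 12 min and close them after the normal retention times. In D2O/MeOD, surfactants with polar heads and long tails can move out of the methanol hold, eluting up to about 10 min sooner as sharp, crowded peaks. Your current schedule could start after they have passed. Look first at 14–17 min, but use the full interval for acquisition and pairing, since some late compounds stay put. Your gradient windows are reasonable. Evidence across columns is thin, so run a late surfactant standard in both eluents before narrowing anything.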